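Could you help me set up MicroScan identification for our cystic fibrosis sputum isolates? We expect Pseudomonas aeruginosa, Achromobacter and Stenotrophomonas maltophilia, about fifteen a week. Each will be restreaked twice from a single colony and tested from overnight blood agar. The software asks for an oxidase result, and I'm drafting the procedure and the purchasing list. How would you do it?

Most people would worry about mixed cultures from sputum, but your two single-colony passages take care of that.

I'd look instead at the test you buy separately and the software takes on trust. Suppliers can sell the same thing by name without matching whatever property your sample responds to. The protein alpha-1-antitrypsin is like this: medium from blood cells treated with some commercial preparations dampens an inflammatory signal, while others do little, probably owing to a difference in free thiol.

For you, that purchase is oxidase. S. maltophilia can read positive or negative according to the product, and one positive entry can turn it into another non-fermenter on the MicroScan report. You would then miss it in patients who carry it. The cause is unknown and the evidence limited, so measure the disagreement locally.

Buy two manufacturers' products. Try both on P. aeruginosa, E. coli and at least ten confirmed S. maltophilia, using the same cultures and each product's stated reading time. Prefer the one that leaves S. maltophilia negative while detecting the positive control, and write down that it settles disagreements. When a positive looks suspect, check it with the other product before recalculating from the existing wells. If both are positive, keep the entry, as some strains truly are.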